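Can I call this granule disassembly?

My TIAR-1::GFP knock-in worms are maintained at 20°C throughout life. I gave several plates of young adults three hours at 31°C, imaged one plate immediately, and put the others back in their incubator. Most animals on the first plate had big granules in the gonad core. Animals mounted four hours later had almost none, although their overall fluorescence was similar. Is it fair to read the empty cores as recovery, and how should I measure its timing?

Yes, recovery is the right reading. An empty core can mislead you when the animals were reared warm, at around 24°C, because most of those never assemble large granules to begin with. Yours spent their lives at 20°C, and your first plate shows that assembly took place. Disappearance within about four hours is normal, so carry on with a standard time course.

Stage one cohort as mid-L4s and apply your heat treatment 18–20 hours later. Return the plates to the incubator, then sample at zero, one, two, three and four hours. Mount fresh animals each time so that prolonged confinement under a coverslip does not add another stress. Include unheated siblings at the beginning and end.

Hold exposure and size cutoffs constant, and record whether each core contains large granules, small ones or none. Leave out perinuclear P granules, which are present without heating. Graph the proportion of animals with large granules against recovery time, and estimate when it reaches half its starting value. Independent cohorts will show how much that time varies.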